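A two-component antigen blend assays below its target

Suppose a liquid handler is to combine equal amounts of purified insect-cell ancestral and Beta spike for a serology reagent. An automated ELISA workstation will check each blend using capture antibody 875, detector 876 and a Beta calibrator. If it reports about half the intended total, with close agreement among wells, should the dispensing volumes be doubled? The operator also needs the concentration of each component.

Leave the volumes alone for now. A correctly made blend is expected to read roughly half its total in this assay. Ancestral spike responds about fourfold low against Beta, although both antibodies individually bind it well, and automation does not change that. Precise wells and linear dilutions cannot reveal a constant response factor.

The remedy is to measure each component selectively against its own standard. A correction factor for pure ancestral spike cannot be applied to the combined signal.

1. Obtain intact, purified ancestral and Beta standards, prepared like the proteins in the blend. Quantify each independently, for example by A280, and protect them from heat damage. Every later result depends on these values.
2. Run duplicate dilution series of the standards on the same plate as the blends, giving each standard the detection treatment used for its component.
3. For Beta, capture with 875, mask the captured ancestral protein with antibody 879, and then add 876. Read against the Beta standard. At one to two parts ancestral per part Beta, masking removes an overestimate of roughly 20–40% and gives essentially complete Beta recovery. With masking, a mixed standard of known Beta content also works.
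4. For ancestral spike, use separate wells with detector 886 and read against the ancestral standard.
5. Include each variant alone to confirm that it reads blank in the other's assay. Confirm that known mixtures give the expected recovery across the working range.
6. If the workstation requires a different detector or blocker, test the full sequence of capture antibody, antigen, blocker and detector, because some detectors escape blocking. Biolayer interferometry with each at 20 µg/mL is one way to do so.
7. Add the two component concentrations to obtain the total. If both meet specification, accept the blend and keep the dispensing program. If one is low, check that component's stock and delivery, and adjust only that component.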